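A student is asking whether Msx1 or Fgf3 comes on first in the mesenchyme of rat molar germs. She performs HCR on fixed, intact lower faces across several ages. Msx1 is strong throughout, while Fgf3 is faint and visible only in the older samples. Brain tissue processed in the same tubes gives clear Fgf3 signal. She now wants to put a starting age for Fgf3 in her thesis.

**1. Why might her date be wrong?**

Whole mounts can miss weak early expression in facial mesenchyme, creating or exaggerating a lag. Evidence is narrow, so she must check this in teeth.

**2. Does the brain signal, or adding probe, settle it?**

No. Neither demonstrates that scarce transcripts are detectable inside the jaw.

**3. What should she do?**

She should freeze unfixed heads, cut serial sections, fix them on slides, and repeat HCR for both genes alongside no-probe controls, working backward through the apparently negative ages until signal disappears.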